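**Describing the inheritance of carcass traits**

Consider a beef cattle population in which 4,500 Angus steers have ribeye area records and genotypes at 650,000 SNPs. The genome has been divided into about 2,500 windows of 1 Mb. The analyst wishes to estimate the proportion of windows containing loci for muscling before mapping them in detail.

Such data arise because one array reads enormous numbers of markers, while each carcass record requires raising an animal. Under this imbalance, a common-variance mixture can include nearly every window, probably by fitting noise. Window-specific variances instead leave the proportion near its initial value.

Therefore, estimate the proportion from about 50,000 evenly spaced SNPs with a common variance, then fix it at its posterior mean when fitting all markers. Distrust pilots that approach one or depend on their starts. Because validation is limited to simulation, check recovery of known proportions using the herd's own genotypes.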